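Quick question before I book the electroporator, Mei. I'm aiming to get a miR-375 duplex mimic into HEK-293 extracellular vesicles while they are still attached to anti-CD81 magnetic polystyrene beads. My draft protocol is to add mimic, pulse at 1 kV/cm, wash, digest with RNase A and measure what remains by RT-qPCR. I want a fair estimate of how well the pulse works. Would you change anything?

Yes, block the beads first. They adsorb mimic even without a pulse, and some survives your wash and digestion. RT-qPCR counts it as cargo, which narrows the gap between pulsed and unpulsed samples and makes electroporation look poor. Harsher cleanup adds little.

Before the mimic goes in, incubate the vesicle-coated beads in electroporation buffer with poly(A) carrier RNA, starting at 25 µg/mL for 5 minutes at room temperature. Keep your RNase step, because blocking removes only part of the background. Report miR-375/U6 relative to an unpulsed aliquot given the same block, mimic and cleanup.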